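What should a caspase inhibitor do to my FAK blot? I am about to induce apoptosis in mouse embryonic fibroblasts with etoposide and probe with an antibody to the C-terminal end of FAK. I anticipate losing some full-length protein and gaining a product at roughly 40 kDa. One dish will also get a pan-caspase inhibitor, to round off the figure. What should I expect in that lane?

Best answer: Expect the 40 kDa band to stay. In these cells it is FRNK, which etoposide induces from a separate transcript inside the Fak gene. It shares FAK's C-terminal region, so your antibody sees it. With FAK dropping and caspase 3 switching on at the same time, it is easily mistaken for a fragment.

Use 20 µM etoposide for 24 hours, with and without QVD-OPh, plus an untreated dish. Verify that the inhibitor worked, and do RT-PCR for the noncoding exon that only FRNK has. You should find the transcript induced.

Resistance to the inhibitor would not exclude some other protease, so the most useful addition is a line that has no FAK but can still transcribe FRNK, such as a Fak exon 15 knockout. The band will come up there too, with no parent available to cut. To prove its identity, use a Frnk-specific noncoding deletion, which removes the band without changing FAK's response.

Get the FAK-deficient cells into your figure before you spend any time hunting for cut sites.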